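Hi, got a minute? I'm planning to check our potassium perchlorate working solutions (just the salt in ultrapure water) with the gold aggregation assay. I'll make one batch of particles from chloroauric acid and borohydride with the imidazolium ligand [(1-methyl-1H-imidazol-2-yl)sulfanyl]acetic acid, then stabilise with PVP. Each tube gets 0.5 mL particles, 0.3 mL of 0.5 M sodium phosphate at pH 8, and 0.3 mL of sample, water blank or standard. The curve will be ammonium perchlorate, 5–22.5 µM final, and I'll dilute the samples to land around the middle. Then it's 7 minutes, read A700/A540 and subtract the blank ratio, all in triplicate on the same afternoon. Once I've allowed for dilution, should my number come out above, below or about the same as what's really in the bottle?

The perchlorate starts as a fully dissolved potassium salt, far below its solubility limit once diluted to micromolar levels. It is not volatile, barely adsorbs to ordinary labware, and is kinetically very resistant to reduction, so any residual borohydride will not consume it. Nothing is filtered or extracted, and essentially all of it reaches the tube. There, 0.3 mL becomes 1.1 mL for samples and standards alike.

What does differ is the counter-ion. Each standard brings as much ammonium as perchlorate, and cations can aggregate negatively charged gold. If ammonium supplied part of the signal, the curve would be too steep and the potassium samples would read low. However, the phosphate is about 136 mM in the tube and supplies roughly 0.26 M sodium, more than ten thousand times the highest ammonium concentration. Ammonium would need an exceptionally strong, specific affinity for the surface to compete, and its hydrogen bonding to carboxylates or PVP is weak in water. Roughly 5% becomes ammonia at pH 8, but that is only about 1 µM, too little to shift the pH and unlikely to displace a sulfur-bound ligand. Potassium is swamped in the same way.

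The last step turns aggregation into an absorbance ratio. The buffer could cause some aggregation itself, but every tube has the same buffer, particle batch and seven-minute wait. That contribution is shared by the blank and the curve, and would matter only if it used up most of the response range, which would be evident from flat standards.

The result should therefore be about the same as the true concentration in the bottle, within ordinary assay scatter. Because the curve is in final concentrations, the reading should be multiplied by 3.67 and then by the preliminary dilution factor. Any conversion to mass of salt should use 138.55 g/mol for potassium perchlorate.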